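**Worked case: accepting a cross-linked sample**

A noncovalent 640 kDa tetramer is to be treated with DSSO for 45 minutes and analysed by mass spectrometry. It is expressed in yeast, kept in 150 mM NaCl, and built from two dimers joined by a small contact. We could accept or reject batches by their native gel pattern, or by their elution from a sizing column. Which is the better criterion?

Both tests process the sample before reporting on it. Whenever processing can destroy a delicate feature, failure to see that feature is weak evidence that it was missing beforehand. Briefly fixed rice leaves, for example, can lose fluorescent protein signal while being made transparent, possibly through poor fixation, so positive cells go uncounted.

The delicate feature here is the contact between dimers. The analogy cannot say which test will spare it, but a DSSO-treated complex can split during native electrophoresis and still elute whole from a column. Lysine modification may weaken the contact, although the evidence is thin. Relying on the gel risks rejecting sound tetramer.

Choose size-exclusion chromatography, and regard any new gel bands as provisional. Run quenched and untreated samples at similar concentrations in physiological buffer, using a resin that separates 640 kDa from 320 and 1,280 kDa. Collect and digest the peak eluting with the control. If other species appear, retain only well-resolved tetramer. Do not also demand a strong fully linked band on an SDS gel, because a small interface may yield few bridges.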